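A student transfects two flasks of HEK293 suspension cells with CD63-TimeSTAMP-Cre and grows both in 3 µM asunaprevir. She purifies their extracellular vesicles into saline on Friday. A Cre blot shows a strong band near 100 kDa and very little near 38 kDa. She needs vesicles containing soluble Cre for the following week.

The cleaved fraction is effectively fixed once vesicles are isolated.

**Will another wash and a warm weekend help?** No. Vesicles made with asunaprevir stay almost entirely uncleaved.

**What should she do?** She should transfect again, omit the drug throughout, harvest at about 48 hours, and use or freeze the purified vesicles. Blotting equal particle numbers will check the gain in free Cre.

**Won't early cleavage prevent loading?** Not entirely, because cleavage appears slow enough for some fusion to be sorted first. A DnaB mini-intein linker may supply still more free Cre.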